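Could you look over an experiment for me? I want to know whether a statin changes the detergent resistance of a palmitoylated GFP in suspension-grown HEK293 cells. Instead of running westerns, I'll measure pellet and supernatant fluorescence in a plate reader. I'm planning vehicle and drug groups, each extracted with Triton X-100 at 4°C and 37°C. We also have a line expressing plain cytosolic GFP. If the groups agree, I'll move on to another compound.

Add an extraction at 20°C before you give up on the statin. However precise your reader is, samples that pellet cold and dissolve warm can hide a large difference in between. Acylated reporters in wild-type and LpBBS2 mutant Lotmaria passim match at your two temperatures, but at 20°C they stay mostly insoluble in wild type and dissolve in the mutant. Whether that comes from weaker raft association or from smaller cells offering less membrane, your design would miss it. Your drug may or may not do anything similar, so I would proceed as follows.

1. Wash and count vehicle-treated and drug-treated cells. Include the cytosolic GFP line under both treatments, and untransfected cells for background.

2. Bring 1% Triton X-100 in PBS to 4°C, 20°C and 37°C beforehand. As a starting recipe, resuspend cells at 10⁷/mL in 150 µL and hold for 10 minutes at temperature, handling both groups together.

3. Spin at 1,000 × g for 5 minutes. Collect the supernatant and resuspend the pellet in 150 µL of the same buffer.

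4. Clear the supernatant at 17,000 × g for 10 minutes at its extraction temperature.

5. Let the fractions reach a common reading temperature, disperse the pellets well, and read equal volumes within the linear range. Subtract background and divide pellet by soluble fluorescence.

6. Check that cytosolic GFP is soluble at all three temperatures. If it pellets, sort out the lysis before interpreting anything.

7. Inspect the 20°C pair, since HEK293 cells could need another setting. Go cooler if the reporter has already dissolved in both groups, or warmer if it has not started to in either.

8. Fix that temperature and compare ratios across independently grown and treated cultures.

Call a reproducible shift altered detergent resistance, and keep the statin on your list until that comparison is done.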